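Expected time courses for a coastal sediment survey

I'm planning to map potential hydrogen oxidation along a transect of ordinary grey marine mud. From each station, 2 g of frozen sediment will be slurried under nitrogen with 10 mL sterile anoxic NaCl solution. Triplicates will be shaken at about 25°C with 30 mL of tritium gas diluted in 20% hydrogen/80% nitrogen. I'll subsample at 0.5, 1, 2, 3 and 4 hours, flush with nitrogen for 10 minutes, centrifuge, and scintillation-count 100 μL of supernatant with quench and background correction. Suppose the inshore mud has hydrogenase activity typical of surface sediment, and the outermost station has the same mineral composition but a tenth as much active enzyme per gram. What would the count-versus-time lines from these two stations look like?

The slurry contains no added electron acceptor, which might seem to limit how long the reaction can run. However, hydrogenase exchanges tritium between hydrogen gas and water without needing net oxidation, so labelled water can keep accumulating even if acceptors are scarce. The gas supply is also ample. Thirty millilitres at 20% holds roughly 250 μmol of hydrogen, and even a rate of 1 μmol per gram per hour would turn over only about 3% of that in four hours. With shaking to replenish dissolved gas, neither station should run short.

You should therefore see two approximately straight, rising lines, with the inshore slope about ten times the outer slope. If the inshore sample gained 1,000 corrected counts per minute each hour, for illustration, the outer one would gain about 100. Both should extrapolate to near zero, with no plateau by four hours. Flushing removes dissolved tritium gas while leaving tritiated water, and any small, consistent residue would shift the intercept without changing the slope. Non-enzymatic exchange in ordinary mud at 25°C is too slow to compress that difference appreciably.

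The outer station's earliest points will have the greatest relative scatter, so fit all five times for each replicate and compare slopes per gram. Their ratio will reflect the tenfold difference in active enzyme, giving you the relative hydrogen oxidation potential you want to map.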